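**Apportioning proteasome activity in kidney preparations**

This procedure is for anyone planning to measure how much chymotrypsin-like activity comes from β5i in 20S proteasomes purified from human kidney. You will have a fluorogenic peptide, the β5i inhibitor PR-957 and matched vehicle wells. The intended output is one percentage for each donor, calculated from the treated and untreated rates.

1. Titrate PR-957 with your peptide on purified immunoproteasome and β1–β2–β5i intermediate. The intermediate requires more inhibitor, so calibrating on immunoproteasome alone risks counting some of its activity in kidney samples as standard.
2. Titrate standard proteasome alongside them, because high concentrations also suppress β5.
3. Retain the immunoproteasome dose if it fully blocks the intermediate, since more would add nothing.
4. Otherwise, test higher concentrations that leave standard activity unchanged. Use the lowest that blocks the intermediate for all donors, and switch to a β5i activity probe if none does.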